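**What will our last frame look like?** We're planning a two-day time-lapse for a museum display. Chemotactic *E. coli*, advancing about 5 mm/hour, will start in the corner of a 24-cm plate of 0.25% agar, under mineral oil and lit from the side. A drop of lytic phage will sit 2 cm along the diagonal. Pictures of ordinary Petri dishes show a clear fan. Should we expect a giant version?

**Best answer:** Most people would fret about two days of drying, but your oil takes care of that.

Enlarging the picture assumes that nothing new happens with extra time and room. Yet when travellers follow a trail of food that they themselves deplete, any hole in their ranks becomes the richest place around. The turn toward it builds slowly, and a small arena ends before it shows.

Here the phage makes the hole, and unconsumed attractant lures in the bacteria on both sides. A caption promising an ever-growing fan would promise far too much clearing.

Expect the fan to open, narrow and shut. It should widen through the first half-day or so, curve inward at around a day, and close near 30 hours, some 15 cm out. The flanks meet in a lagging notch, where a narrow infection rides onward and draws a thin clear line.

Keep the whole diagonal in view for all 48 hours. Rehearse with a phage dilution series, because some phages need only a few particles to travel stably and others need 1,000–10,000. Subtract consecutive frames to show visitors the two fronts rejoining.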